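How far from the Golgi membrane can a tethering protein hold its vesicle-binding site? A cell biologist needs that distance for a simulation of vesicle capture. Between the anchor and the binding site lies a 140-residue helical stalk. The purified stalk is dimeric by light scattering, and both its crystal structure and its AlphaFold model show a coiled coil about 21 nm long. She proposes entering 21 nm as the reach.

Crystals and predictions each emerge from a close contest between helix packings, and solution may have a different winner. Paired hairpins would still be dimeric, yet would shorten the stalk and bring its ends together. Before simulating, measure the stalk by size-exclusion-coupled X-ray scattering. Get its maximum dimension from P(r), and its cross-sectional radius, Rc, from the low-angle slope of ln[qI(q)] versus q², which equals −Rc²/2. About 21 nm and 0.8–0.9 nm support her reach. About 10 nm and 1.0–1.4 nm suggest a four-helix bundle, so she must remodel the tether first.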